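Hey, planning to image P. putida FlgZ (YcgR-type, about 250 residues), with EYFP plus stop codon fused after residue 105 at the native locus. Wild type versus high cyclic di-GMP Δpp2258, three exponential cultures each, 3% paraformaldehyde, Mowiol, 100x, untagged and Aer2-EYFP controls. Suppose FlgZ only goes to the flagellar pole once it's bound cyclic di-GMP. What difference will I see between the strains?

YcgR-type proteins have two domains, an N-terminal one and a C-terminal PilZ domain that carries the RxxxR and D/NxSxxG motifs for binding cyclic di-GMP. Putting EYFP and a stop codon after residue 105 ends the protein before that PilZ domain. Since you're editing the native locus, the cells will make only the N-terminal fragment joined to EYFP. I'd normally wonder whether a bulky tag interferes with function, but here even a tiny tag would fail, because the binding site is missing.

So if polar recruitment requires bound cyclic di-GMP, you'll see essentially no difference. Both wild type and Δpp2258 should show diffuse cytoplasmic fluorescence, possibly faint if the fragment is unstable. Aer2-EYFP could still give lovely polar spots, but that would only validate your fixation and imaging.

Move EYFP to the end of full-length FlgZ, with a flexible linker, and check that the fusion is intact by western blot and still regulates motility. With that construct, you'd expect more cells with polar foci in Δpp2258, and an RxxxR mutant should stay diffuse in both strains.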